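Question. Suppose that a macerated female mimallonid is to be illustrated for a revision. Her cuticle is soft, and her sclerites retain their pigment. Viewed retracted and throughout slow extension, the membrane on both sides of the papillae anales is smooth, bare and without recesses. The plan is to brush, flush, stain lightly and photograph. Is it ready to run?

Model answer. Excessive maceration is the obvious concern with a soft specimen, but the pigmented sclerites indicate that she remains fit to illustrate.

Cleaning comes before photography, an order that can erase lightly attached material and make it seem naturally absent. Some female mimallonids hold loose setae, apparently from the male, in pouches beside the papillae anales. Extension can expel most of these, so such females need photographs before and after it, with the contents saved for comparison with the male's setae.

That loss requires something lodged in the terminalia. Here, both the retracted view and slow extension show neither pouches nor contents. The plan is therefore ready. Brush and flush as usual, stain lightly, take the anatomical photographs and store the preparation in glycerol.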